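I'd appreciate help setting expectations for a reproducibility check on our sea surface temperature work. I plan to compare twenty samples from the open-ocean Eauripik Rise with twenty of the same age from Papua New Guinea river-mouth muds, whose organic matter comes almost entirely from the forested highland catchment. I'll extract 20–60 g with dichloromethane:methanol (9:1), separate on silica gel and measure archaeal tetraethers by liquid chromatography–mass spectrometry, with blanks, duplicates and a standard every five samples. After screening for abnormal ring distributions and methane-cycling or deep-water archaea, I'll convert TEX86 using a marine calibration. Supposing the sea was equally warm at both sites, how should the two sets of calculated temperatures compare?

I start with what TEX86 responds to: the proportions of four isoprenoid tetraethers in the extract, wherever they were made. At Eauripik Rise they should come overwhelmingly from marine archaea. But soil and river archaea make the same molecules, and the mass spectrometer cannot tell them apart. Even with no marine contribution at all, the river-mouth mud would give a reproducible and possibly believable temperature.

Would the checks reveal that? Blanks, duplicates and standards would look fine. The methane and deep-water screens target other sources, and although the ring screen may reject some soil-rich samples, mixtures can pass it.

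So I need to size the contribution. Marine archaea could supply a larger share of these lipids than of the total carbon, but with organic matter almost entirely from land, I would expect a substantial soil share. As a rough illustration, with a marine TEX86 of 0.72 and a highland soil value of 0.60, drawing a fifth of the index lipids from soil lowers the result by about 1 °C, and drawing half lowers it by 2–3 °C. Cool highland soils make that direction plausible, although some soil archaea are rich in the crenarchaeol isomer and could push the index upward.

I would therefore not expect the two sets to agree. Eauripik Rise should approximate the sea temperature within calibration error, while the river-mouth values will probably be offset and more scattered, most likely cooler by up to several degrees, with the sign needing local confirmation. I would add branched tetraethers to the run and calculate the BIT index, treating values above roughly 0.3 as suspect, and measure TEX86 in catchment soils or river sediment. If BIT is high, as I expect, those muds should not be converted to sea temperatures, and a second offshore site would make a better reproducibility check.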